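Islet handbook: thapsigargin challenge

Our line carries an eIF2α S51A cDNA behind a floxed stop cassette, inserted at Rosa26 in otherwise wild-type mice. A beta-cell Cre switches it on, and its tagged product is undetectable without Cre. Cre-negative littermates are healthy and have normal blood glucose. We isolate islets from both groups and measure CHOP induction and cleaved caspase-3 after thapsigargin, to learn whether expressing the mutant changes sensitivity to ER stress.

These readouts arise as ER stress drives eIF2α phosphorylation and, if unresolved, cell death. They depend on how much of the protein can be phosphorylated. When a homozygous mutant relies on a wild-type transgene, that share may support health but fall short under stress, so littermates with an endogenous wild-type allele are needed as controls. In this line, Cre-negative mice have both native alleles and make no detectable mutant protein, so the usual comparison holds.

1. Use Cre-negative littermates as controls, because their pathway is intact and they share the experimental animals' background.
2. Rest the islets overnight, since isolation itself causes stress.
3. Divide each mouse's islets between vehicle and thapsigargin, so that each animal supplies its own baseline.
4. Confirm mutant expression in Cre-positive islets, because poor recombination would dilute any effect. Include the customary Cre-only group to reveal effects of the driver.
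5. Harvest all groups at matched times before widespread cell loss, which would distort signaling measurements.
6. Compare the treatment response between genotypes with the mouse as the replicate, since islets from one animal are not independent.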